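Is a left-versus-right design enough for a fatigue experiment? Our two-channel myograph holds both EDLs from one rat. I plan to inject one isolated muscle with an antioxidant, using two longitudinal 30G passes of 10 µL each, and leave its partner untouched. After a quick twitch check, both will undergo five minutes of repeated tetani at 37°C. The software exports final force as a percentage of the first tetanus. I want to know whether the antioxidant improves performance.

The partner needs a matching vehicle injection. Two passes along an isolated rat EDL can by themselves take away around 30% of maximal specific force, much more than you would guess from such a fine needle. Your present design mixes that injury with the antioxidant's effect, and the exported percentage would hide the unequal starting forces.

1. Predict the vehicle baseline as 0.7 × your normal uninjected maximum. Even tolerated solutions may leave only about 60–65%, so such a value alone is not evidence of toxicity.

2. Run a pilot of untouched, needle-only and vehicle muscles, matching the time from dissection to testing. Needle-only against untouched measures the puncture effect. Vehicle against needle-only measures the fluid effect, which should be undetectable for 20 µL of saline.

3. Add tetani at 100–200 Hz to your viability check. Twitches, and even 60 Hz contractions, may fail to reveal the damage.

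4. Verify that untouched muscles reach your usual force and that the two punctured groups are similar. If vehicle lies well below needle-only, investigate the solution and its volume. Replace 0.7 with the ratio you obtain.

5. Settle on one number, length and direction of passes. If starting force is too low, try fewer or shorter tracks before a smaller volume.

6. In the main experiment, randomly assign antioxidant to one side and vehicle to the other, and analyze the differences within rats.

7. Take each baseline after injection, and calculate retained force as final force divided by that baseline.

8. Report starting and final force in N/cm² too, with the untouched values alongside. A muscle can fade proportionally less yet finish weaker than one that was never injected.

The 30% figure comes from limited work on acutely tested muscles, which is why the pilot matters. Do not assume it holds for larger muscles, different needles or paths, larger volumes, or injection in living animals followed by recovery.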